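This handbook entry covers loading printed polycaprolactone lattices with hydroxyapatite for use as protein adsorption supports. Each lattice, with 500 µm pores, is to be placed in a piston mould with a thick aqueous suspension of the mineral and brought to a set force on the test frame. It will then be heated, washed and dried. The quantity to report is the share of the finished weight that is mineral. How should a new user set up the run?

The run specifies a force but no crosshead speed. With concentrated calcium carbonate in polylactic acid scaffolds with 400 µm pores, pressing at 1–5 mm/min leaves a sparse coating even at full force, and uptake climbs until about 100 mm/min. Our materials and pores differ, so check the speed before adopting it.

1. Compress a spare lattice and choose a peak force below yield, to avoid permanent deformation.
2. Run another spare at 200 mm/min to look for overshoot. If it occurs, try lowering the stop trigger first.
3. Weigh a few dry lattices and press them with slurry at 5, 100 and 200 mm/min. Keep the peak force identical so that only speed varies.
4. Unmould them, keeping the packed powder for support. Heat just above this polymer's own melting peak, then cool, sonicate in water and dry. Treat all alike so that the weights are comparable.
5. Report mass gained divided by final mass. If every coating is sparse, try adjusting the heating first.
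6. Press the working batch at a speed where mass gain has levelled off.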